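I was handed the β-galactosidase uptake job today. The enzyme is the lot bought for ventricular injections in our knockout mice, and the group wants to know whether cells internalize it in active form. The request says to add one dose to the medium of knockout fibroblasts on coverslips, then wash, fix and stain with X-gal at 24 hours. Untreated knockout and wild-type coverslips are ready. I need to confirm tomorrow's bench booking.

Is next-day staining too soon? It would be if I were looking for neurons after a single ventricular injection, because activity in the brain stays mainly around vessels for the first day, and I would wait at least 48 hours. But these are fibroblasts bathed directly in enzyme. There is no tissue to cross, and they take up enough to stain within hours. I will fix at 24 hours as requested and compare with both controls. If the treated cells are blank, I will troubleshoot the enzyme and uptake. Tomorrow's booking stands.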